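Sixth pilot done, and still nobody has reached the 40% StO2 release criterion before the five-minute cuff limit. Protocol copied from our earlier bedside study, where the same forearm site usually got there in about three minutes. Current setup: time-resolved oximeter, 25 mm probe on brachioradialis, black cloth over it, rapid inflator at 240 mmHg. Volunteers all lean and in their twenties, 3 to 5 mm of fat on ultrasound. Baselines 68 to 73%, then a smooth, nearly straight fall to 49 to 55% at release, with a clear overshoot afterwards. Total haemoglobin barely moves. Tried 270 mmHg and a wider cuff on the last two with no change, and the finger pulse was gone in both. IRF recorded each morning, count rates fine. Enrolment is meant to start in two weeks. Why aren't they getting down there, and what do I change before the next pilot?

Most likely the 40% criterion belongs to the bedside monitor and doesn't transfer to this instrument. Some continuous-wave monitors fall over twice as fast as time-resolved ones on the same muscle, possibly because of scattering assumptions or differences in the tissue sampled. Your fall of about 4 points a minute is what I'd expect with your setup. Flat total haemoglobin, absent pulses and no change at 270 mmHg all say the occlusion is complete, and the fat is too thin to explain the gap.

I'd switch to a fixed five-minute occlusion and return to 240 mmHg. Report the first-minute desaturation slope, nadir, recovery slope over the first ten seconds and overshoot, with nadir as a covariate when comparing recovery. Reaching 40% would take about seven to nine minutes, or longer if the fall flattens.

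If the design needs a matched stimulus, release at 15 points below baseline, keeping the five-minute cap, after checking that all six pilots would have qualified. Handgrip under the cuff would get you lower, but it changes the physiology you're testing.

For the next pilot, borrow the bedside monitor and record both on the same forearm, spaced to avoid optical crosstalk. If it reaches 40% while yours reads near 60%, you have your answer, though that won't tell you which is more accurate. If both stay high, the earlier population probably differed. Either way, submit any ethics amendment now, as that could hold up enrolment.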